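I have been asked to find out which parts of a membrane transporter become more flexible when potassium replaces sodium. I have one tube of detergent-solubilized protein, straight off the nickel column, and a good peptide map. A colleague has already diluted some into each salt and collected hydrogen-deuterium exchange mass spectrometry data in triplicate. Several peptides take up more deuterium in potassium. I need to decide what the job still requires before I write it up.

Most people would subtract the sodium curves from the potassium curves, reasoning that both samples inherited the same imidazole from the eluate. But that cancels only if both states respond to it equally. Imidazole can raise exchange in potassium while doing little in sodium, which would mimic flexibility or hide protection. More replicates would repeat the bias, and a sodium-only control could miss it. So I need to do the following.

1. I will divide the eluate's imidazole concentration by the cumulative dilution, both at equilibration and at labeling, and do the same for its sodium. I cannot assume that a few millimolar is harmless.
2. I will dialyze or gel-filter the protein into each target buffer, holding detergent and lipids constant, and confirm that it still binds ligand. This removal matters most.
3. To assess my colleague's data, I will label the exchanged protein in four conditions: each ion with and without imidazole, added back at the carryover concentrations and matched pH.
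4. For every peptide and time, I will calculate the uptake difference ΔD = D(K+) − D(Na+). The bias is ΔD with imidazole minus ΔD without it. For independent samples, its standard error is √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates.
5. I will judge differences against our replicate error, preferably at consecutive times. The usual two-state thresholds of about 0.3–0.5 deuterons are only a rough guide.
6. I will credit the ion swap only with what persists without imidazole. Anything that disappears on removal and returns on add-back depends on the additive. One peptide can contain both effects.

The evidence for this behavior comes from one transporter in detergent and gives no safe concentration, so I have to measure it in ours. Until then, I will report the uptake changes and residual imidazole and leave the cause open.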